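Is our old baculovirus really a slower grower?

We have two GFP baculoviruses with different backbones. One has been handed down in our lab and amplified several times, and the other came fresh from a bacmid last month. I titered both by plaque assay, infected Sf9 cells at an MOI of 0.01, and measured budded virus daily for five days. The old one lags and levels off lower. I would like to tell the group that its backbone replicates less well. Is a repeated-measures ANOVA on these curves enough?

No, because that test cannot separate the backbone from the history of the tube. Repeated amplification can accumulate defective interfering particles, which form no plaques but compete with intact virus in cells that receive both. Matching plaque titers does not match this hidden load.

With r interfering particles per infectious unit, roughly 1 − exp(−r × MOI) of the initially infected cells also receive one. If r were 10, that would be 1% at MOI 0.001, 10% at 0.01 and 63% at 0.1. Your dose is therefore not reliably low enough, and you need a series that goes below it.

1. Infect one batch of cells with each virus at 0.001, 0.01 and 0.1, using at least three wells per condition. Name 0.001 as the primary comparison beforehand. If space is short, drop the middle dose.
2. Multiply MOI by counted cells to get the inoculum. A million cells need 1,000, 10,000 or 100,000 plaque-forming units.
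3. Check that the lowest dose infects every well. If it does not, raise it about threefold for both viruses.
4. Test log titers for a virus-by-dose interaction, allowing for repeated sampling of each well.
5. Overlay each virus's curves across doses. More inoculum should give an earlier peak, so a lower peak is a warning.

A gap at every dose before the plateau supports a real difference between the viruses. A gap only at 0.001 may reflect a real difference in spread that larger inocula hide. If the old virus keeps up at 0.001 and flattens only at higher doses, its stock is probably responsible.

In that case, compare genome-to-infectivity ratios or assay defective genomes, then repeat the lowest and highest doses with a plaque-purified stock. A stock artifact should disappear.

The evidence for 0.001 is thin and comes from influenza, so let your series show whether it is low enough here.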